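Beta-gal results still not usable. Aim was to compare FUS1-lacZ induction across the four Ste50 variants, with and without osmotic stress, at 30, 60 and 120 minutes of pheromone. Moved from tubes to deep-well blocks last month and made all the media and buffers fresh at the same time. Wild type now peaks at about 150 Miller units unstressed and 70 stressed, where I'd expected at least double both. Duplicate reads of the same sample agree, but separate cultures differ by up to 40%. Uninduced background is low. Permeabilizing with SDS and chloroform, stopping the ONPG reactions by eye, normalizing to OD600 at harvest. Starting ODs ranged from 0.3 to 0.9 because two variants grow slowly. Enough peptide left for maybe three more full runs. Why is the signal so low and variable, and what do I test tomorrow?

My best bet is poor aeration in the blocks, compounded by starting density. Dense cultures induce less well and, if BAR1, destroy pheromone faster. Next come incomplete permeabilization in blocks, then the new reagents. Agreeing duplicate reads only clear the reader.

Tomorrow, use wild type alone, unstressed, at 60 minutes, which needs little peptide.

1. Split one log-phase culture at OD 0.3 between tubes and a block, in triplicate, with uninduced controls. Add block wells from a culture at 0.9. Assay everything in tubes. If the block loses, use 500 µL per 2 mL well, a breathable seal and 800 to 1,000 rpm on a short-throw shaker.
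2. Assay one induced sample in both tubes and the block. If the block reads low, mix harder or permeabilize in tubes.
3. Assay that sample with old or borrowed reagents too. Check that Z buffer is pH 7.0, with magnesium and fresh mercaptoethanol. Time each stop exactly, aiming for A420 of 0.2 to 0.8, and spin out debris.

If everything stays low, check the medium's pH and try another peptide aliquot.

For real runs, inoculate the slow variants earlier so all start at OD 0.3 to 0.4, and freeze pellets to assay together. Hold off until wild-type cultures agree within about 15%, returning to tubes if necessary.

The roughly twofold drop under stress may well be real. If your osmolyte is sorbitol, though, check a 120-minute stressed sample with methylene blue before a full run. Sorbitol plus high-dose pheromone can kill cells, which still count toward OD600 but stop making enzyme. If many stain, try 0.5 to 0.75 M KCl and recheck.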